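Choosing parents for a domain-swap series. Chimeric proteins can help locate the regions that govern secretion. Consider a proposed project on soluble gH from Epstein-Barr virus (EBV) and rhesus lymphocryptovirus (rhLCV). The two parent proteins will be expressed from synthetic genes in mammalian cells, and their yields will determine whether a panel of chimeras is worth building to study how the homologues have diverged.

Every chimera inherits the sequence chosen for its parents, so that choice must be examined first. For rhLCV, two records of strain LCL 8664 disagree. Relative to the infectious clone PX501811, RefSeq NC_006146.1 contains three additional base pairs near gH codon 614, and four residues are replaced by five. The RefSeq protein is reported to be severely impaired in expression from mammalian constructs. A panel built from it might therefore map a feature of one record and present it as evolutionary divergence.

Neither an intact reading frame nor high overall identity excludes this problem. Translate the proposed parent and compare it with PX501811 residue by residue, paying particular attention to that region. If an existing construct carries the RefSeq segment, first try replacing that segment alone, since it is the likely, though unconfirmed, cause. Express the original in parallel, holding vector, tag and gL supply constant.

For a new project, synthesise the PX501811 parent, measure its yield against EBV gH, and commission the chimeras only if that comparison shows a reproducible gap.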